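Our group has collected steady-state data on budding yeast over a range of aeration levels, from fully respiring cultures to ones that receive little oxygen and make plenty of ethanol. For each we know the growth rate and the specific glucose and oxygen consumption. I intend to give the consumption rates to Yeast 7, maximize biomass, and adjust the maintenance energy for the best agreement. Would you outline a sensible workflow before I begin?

Your plan needs one network correction before any fitting. Yeast 7 includes a mitochondrial aspartate transport reaction, r_1117, attributed to Agc1. That protein is documented to transport glutamate and to exchange aspartate for glutamate, but the reaction as modeled has no known support. The optimizer uses it in a loop that probably yields energy without respiration, so your poorly aerated cultures are likely to be overpredicted. Raising maintenance to fit them would drag down the sound predictions as well.

1. **Enter both measurements.** In each condition, set both bounds of r_1714 to minus the glucose uptake and both bounds of r_1992 to minus the oxygen uptake. Glucose alone gives a straight-line response that misses fermentation.

2. **Shut the transporter everywhere.** Set the bounds of r_1117 to (0, 0), including in the well-aerated conditions. Keep the true aspartate-glutamate exchanger active.

3. **Verify the effect.** Maximize biomass in the original and edited models. Graph predicted minus observed growth against glucose uptake divided by oxygen uptake. Expect less excess at the high end and almost no movement where agreement was already good.

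4. **Investigate whatever excess is left.** One block may not be enough. In the worst condition, pin growth at its optimum and minimize the sum of absolute fluxes. Sort the fluxes by magnitude, looking for internal ones that dwarf substrate uptake and for unusually large exchanges. A cycle still running after minimization is probably contributing to growth.

5. **Edit on evidence.** Read what each protein in that cycle is known to do. Disable unsupported reactions one by one, recalculating the whole series after each.

6. **Now adjust maintenance, if needed.** Report slope and residuals with the correlation, which can be excellent even when the scale is wrong.

If you later add strictly anaerobic cultures, validate them separately. This fix is untested there, and the model may not grow on minimal medium without oxygen.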